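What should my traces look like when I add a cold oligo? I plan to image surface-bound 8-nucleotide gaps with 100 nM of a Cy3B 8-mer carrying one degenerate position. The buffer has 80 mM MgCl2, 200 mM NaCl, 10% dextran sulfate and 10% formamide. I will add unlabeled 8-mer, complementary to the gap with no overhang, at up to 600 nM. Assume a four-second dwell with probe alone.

Best answer: Your new strand will be around while the site is occupied, as well as while it is empty. Simple competition models ignore that period. Yet a complex held by several weak contacts can open partly without coming apart, and that may let a rival in, or stop the occupant from reattaching.

For you, the simple model predicts rarer flashes that still last four seconds. That may well overestimate their length, and lead you to attribute all the lost signal to blocked gaps.

Expect flashes that are both rarer and shorter. In this kind of buffer, 100–600 nM complementary oligo can markedly reduce dwell, even with no overhang to act as a toehold. The mechanism is unproven and experience in other labs is mixed, so treat this as a direction to verify, with no promised size.

Record at 0, 100, 200, 400 and 600 nM, then repeat with a single-mismatch oligo, which should suppress binding much less. At each point, measure localizations and event frequency, and fit the dwells, using a population-weighted mean if you need two exponentials. Plot the reciprocal of that mean against concentration to see whether it rises. End with probe alone to confirm that the sites have survived.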